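You might read "no neutralization" in an HIV antibody table and assume that the antibody does nothing to that strain. But the entry usually means that inhibition never reached 50%. An antibody can level off below that, and have real activity recorded as none.

Drug-site mapping has a similar trap. Sites tagged by a reactive analogue are accepted only when excess drug prevents tagging. With weak, oily drugs, a true site can fail, perhaps because both molecules fit at once. The chemistry differs, but each rule expects every positive to behave like a classic one.

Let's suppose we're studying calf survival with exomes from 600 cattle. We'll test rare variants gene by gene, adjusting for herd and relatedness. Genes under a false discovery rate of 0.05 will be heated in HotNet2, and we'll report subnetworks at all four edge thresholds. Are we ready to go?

Again, one verdict comes before any supporting evidence is heard, and subtle cases are the ones it dismisses. Our cutoff is the 50% line, and a causal gene with few carriers is the rejected binding site. I'd suspect that we will miss much of any module, since cold genes gain little by diffusion. With under 20 inputs, we may get no run.

So let HotNet2 filter a slightly longer list. Give −log p to network genes with q below 0.5, or the top 20 if fewer pass, and zero to everything else. Local FDR inflections are unstable, and padding to 50 or 100 can sink precision below half. Those numbers rest on human simulations, so first simulate a causal module on the cattle genotypes and check that this list improves recovery with tolerable false positives.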